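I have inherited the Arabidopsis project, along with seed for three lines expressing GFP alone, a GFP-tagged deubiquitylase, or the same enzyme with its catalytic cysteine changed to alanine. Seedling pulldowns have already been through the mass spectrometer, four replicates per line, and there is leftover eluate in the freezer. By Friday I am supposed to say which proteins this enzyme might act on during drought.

What would a substrate look like in these data? My instinct says it should accumulate on the dead enzyme. But that assumes the dead enzyme has room for it. An alanine mutant can hold on to free ubiquitin, which probably shuts substrates out. A real target could then appear only with wild type, and a mutant-over-wild-type filter would delete it.

So I need two discovery tests, wild type against GFP and mutant against GFP. I will start at twofold enrichment and a 5% false discovery rate, and keep whatever passes either. Only then will I calculate log2(mutant/wild type), normalised to bait abundance, as a label. Proteins consistently found with wild type alone stay, even where no ratio can be calculated.

The evidence for plugging is thin and may not extend to plants, so I will blot the leftover eluates for ubiquitin, retaining 8–17 kDa. Strong mutant-specific bands there would move the wild-type-only proteins to the top. A high smear would fit trapping. Friday's list will say "candidates", since binding does not prove deubiquitylation.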